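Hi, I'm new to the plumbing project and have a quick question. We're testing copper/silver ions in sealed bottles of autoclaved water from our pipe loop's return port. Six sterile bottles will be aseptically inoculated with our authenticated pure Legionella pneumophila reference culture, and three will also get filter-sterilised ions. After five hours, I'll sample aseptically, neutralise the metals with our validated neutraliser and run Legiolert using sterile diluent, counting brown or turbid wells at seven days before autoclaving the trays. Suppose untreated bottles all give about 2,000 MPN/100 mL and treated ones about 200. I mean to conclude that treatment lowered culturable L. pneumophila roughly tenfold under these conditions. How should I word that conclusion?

A lower Legiolert count could arise without any effect during the five hours if copper and silver travelled into the trays and suppressed growth there for a week. Your validated neutraliser deals with that, and it also gives the exposure a defined end.

Brown or turbid wells can sometimes come from other water organisms, in which case the difference might reflect their sensitivity to the metals. That would matter for raw loop water, but yours is autoclaved, the inoculum is authenticated and pure, and the bottles, ions and diluent are sterile. There is no credible source of another organism that would give such consistent counts. Colour or cloudiness from the added metals would push the treated counts up, so it cannot explain a fall.

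Legionella can also lose culturability or stick to surfaces just by sitting in a bottle, but your untreated bottles share the same water, containers and waiting time. Individual MPN estimates are imprecise, although a tenfold gap repeated across three bottles per group is well beyond ordinary counting scatter. Some treated cells might remain alive while unable to grow, which your word "culturable" already allows for. Likewise, "under these conditions" covers the differences between autoclaved water and a working pipe loop.

Your conclusion is sound, and with those results I would confidently write: "In autoclaved pipe-loop return water under the bottle conditions tested, five hours of copper/silver treatment lowered culturable L. pneumophila approximately tenfold (about 1 log10) relative to untreated controls, with about 200 versus 2,000 MPN/100 mL measured by Legiolert after neutralisation (three bottles per group)."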